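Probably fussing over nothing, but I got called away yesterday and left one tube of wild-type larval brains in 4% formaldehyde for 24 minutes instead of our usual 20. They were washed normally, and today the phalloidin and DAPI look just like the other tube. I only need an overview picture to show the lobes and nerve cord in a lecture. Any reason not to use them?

No reason at all, so go ahead and use them. Twenty-four minutes is well within the usual 20 to 30 minute range for larval brains in 4% formaldehyde, and both phalloidin and DAPI tolerate much bigger differences. Just pick the brain with the most intact lobes and straightest nerve cord from either tube.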